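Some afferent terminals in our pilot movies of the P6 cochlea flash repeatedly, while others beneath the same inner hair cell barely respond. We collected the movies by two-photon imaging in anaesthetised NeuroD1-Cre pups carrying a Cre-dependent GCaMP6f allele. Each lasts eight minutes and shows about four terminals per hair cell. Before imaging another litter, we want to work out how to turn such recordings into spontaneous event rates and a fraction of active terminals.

These signals begin when a hair cell releases glutamate, exciting a terminal and raising its calcium. If the terminal yields N photons per frame at rest, a fractional brightening a adds aN photons against shot noise of √N. The signal-to-noise ratio is therefore about a√N.

When N is low, small events disappear. This is the likely, though unproven, reason that neonatal viral delivery of jGCaMP8f can make active terminals seem silent. These pups, however, inherit their indicator, and they show the expected number of terminals. Weak viral expression cannot be involved, so ordinary counting is appropriate. Each step follows from how the signal is made.

1. Supporting-cell waves synchronise hair cells and grow larger and longer after rupture, so leave the duct's membranes sealed when opening the apical bone.
2. Events are sparse and favour pillar over modiolar terminals, so sample both sides for at least five minutes.
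3. Breathing moves the tissue while time runs on, so replace defocused frames, correct sideways drift and interpolate the traces there.
4. Averaging suppresses noise, so segment the mean image, using a top-hat filter followed by Voronoi-Otsu labelling. Match terminals to the closest hair cell, using trace correlation when unsure.
5. Fluorescence scales with the amount of indicator, so express it relative to baseline F0 as (F − F0)/F0. Noise peaks tend to be small and brief, so require a height above two standard deviations of the trace and a half-maximum width over 200 ms.
6. A terminal with n peaks then has a rate of n/8 per minute. One hair cell drives several terminals, so merge their peaks within one second for its pooled rate.

Pooled rates should average around one or two per minute. Report active terminals divided by visible terminals, specifying the eight-minute window. As always, these figures describe detected transients and do not count individual spikes.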